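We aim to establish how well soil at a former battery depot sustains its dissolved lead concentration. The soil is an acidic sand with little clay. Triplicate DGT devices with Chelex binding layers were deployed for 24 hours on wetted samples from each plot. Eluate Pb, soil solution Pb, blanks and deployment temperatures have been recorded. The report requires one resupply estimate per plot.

The ratio of DGT to solution concentration overstates resupply when the sampler itself liberates Pb. That concern arises with TK100 layers, which release protons and can read about three to ten times higher than Chelex, particularly in poorly buffered soil. These devices contain Chelex, the appropriate resin for native Pb resupply, so the standard analysis applies without further deployments.

After checking blanks, we will obtain bound mass as M = ce(Vlayer + Veluate)/fe, using eluate concentration ce, the layer and eluate volumes, and the Chelex elution recovery fe. We will then compute cDGT = MΔg/(DAt), with Δg the diffusion layer thickness, D the Pb diffusion coefficient at the recorded temperature, A the window area and t the deployment time.

Each plot will be reported as the mean and spread of R = cDGT/csolution. Values near 0.2 will be read as limited resupply, and values approaching 1 as well sustained supply from the solids. Any value above 1 will first prompt a check of the measurements and calculations.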